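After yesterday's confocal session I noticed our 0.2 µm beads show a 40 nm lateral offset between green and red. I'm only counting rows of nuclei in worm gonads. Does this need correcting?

No, you can count as you are. Germ cell nuclei are roughly 3 to 4 µm across, so 40 nm is about 1% of one nucleus and cannot shift a count by a row, even if you define the boundary in a second channel. A small chromatic offset like this is normal for a confocal and well below its lateral resolution of roughly 200 to 250 nm.

Keep the bead images with a note of the objective and date. They will be useful if you later measure fine colocalisation or distances between foci, where registering the channels is worthwhile.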